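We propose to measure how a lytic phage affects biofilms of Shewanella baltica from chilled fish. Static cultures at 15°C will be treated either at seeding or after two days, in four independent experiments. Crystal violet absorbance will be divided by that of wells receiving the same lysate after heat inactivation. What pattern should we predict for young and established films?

Any prediction depends on the denominator, which here is a substantial addition with nothing untreated to compare it with. A ratio reflects the reference's activity just as much as the treatment's. In drug testing, the control compound CLR03 lacks its partner's binding arms, yet can reduce fibroblast viability, so the partner's true effect is understated.

Your lysate will likewise lose its known function while keeping most of its ingredients. If it adds biomass, expect any early stimulation to be muted and any later clearance to be inflated. You might report that the phage suppresses films at both ages when it does so at neither.

In the related S. oneidensis, heat-inactivated stock can itself increase biofilm. This is unexplained and is not found consistently between laboratories, so treat it as a possibility to test in your species. Please add an equal volume of plain medium to a third set of wells at each age. Calculate percentage changes from those wells for live and heated stock separately, within each experiment. A heated-to-medium ratio reliably above one would show that the original baseline was inflated, and by how much.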